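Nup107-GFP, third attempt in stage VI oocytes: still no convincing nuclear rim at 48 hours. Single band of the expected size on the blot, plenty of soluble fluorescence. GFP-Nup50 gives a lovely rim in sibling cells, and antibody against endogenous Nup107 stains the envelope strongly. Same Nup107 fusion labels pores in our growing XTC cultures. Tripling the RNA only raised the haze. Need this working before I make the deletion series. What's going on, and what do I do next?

Most likely your fusion is fine but has almost nowhere to go. Nup107 is a scaffold subunit that barely exchanges once a pore is built, and stage VI oocytes have essentially finished building theirs. Nup50 exchanges rapidly, so it labels existing pores, while growing XTC cells keep making new ones. More RNA therefore only adds to the soluble pool.

I'd give it one last check by isolating nuclei in aqueous buffer, washing away the haze, and imaging spread envelopes with anti-GFP and mAb414. This will reveal any weak incorporation. Look at the cytoplasm too, since signal in annulate lamellae could be mistaken for aggregates. If the pores are blank, stop optimizing stage VI. Younger oocytes cultured for several days might incorporate some, but I wouldn't base a deletion series on that.

Do the series in XTC cells, where you already have a working positive control. Keep expression low, allow two or three divisions, extract briefly with detergent before fixing, and measure rim intensity against mAb414. Knock down endogenous Nup107, using resistant constructs, if competition hides weak targeting.

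If you need a biochemical system, add the proteins to egg extract before assembling nuclei around sperm chromatin. Either way, place deletions at domain boundaries and test binding to Nup133 and Nup96 by co-IP, so you can tell failed complex assembly from failed pore targeting.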